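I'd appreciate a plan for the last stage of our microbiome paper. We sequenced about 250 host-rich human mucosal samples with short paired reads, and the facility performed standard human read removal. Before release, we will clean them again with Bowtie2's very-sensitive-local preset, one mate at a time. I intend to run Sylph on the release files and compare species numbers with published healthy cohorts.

Your cohort could look species-poor purely through processing. That second cleaning can reduce richness to about a third while leaving abundance-based distances small, because it mainly affects rare species. The estimate comes only from nasal material, so establish your own.

Keep the facility's files under controlled access. From them, make a default end-to-end version and a sensitive, unpaired version against T2T-CHM13, retaining pairs only when both mates pass. Profile them identically and calculate each sample's loss as 1 − (sensitive richness / default richness). Compare Shannon diversity and evenness as well. A viral spike-in cannot substitute for this.

Next, reprocess the public reads to match, accounting for any filtering done before their release. Compare cohorts only where processing is equivalent, and report whether your conclusion survives both settings.

Neither count is automatically correct. If an important species disappears, align the discarded reads to its genome and the human genome. Widespread, full-length bacterial matches suggest real loss, while better human matches suggest an artefact. Release the sensitive version, and give both counts in the paper.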